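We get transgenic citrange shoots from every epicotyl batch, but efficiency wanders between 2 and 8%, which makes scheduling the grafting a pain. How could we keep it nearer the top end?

I'd standardise the seedlings first, since epicotyl condition is the likeliest source of variation in a protocol that always works. Check your counts too, because with 100 explants per batch, a true 5% will give roughly 2 to 8% by chance alone. If that's your scale, larger batches will help most.

Otherwise, I'd tighten these in order:

1. Use one refrigerated seed lot, peel the seeds for even germination, and fix the growth schedule, for example four weeks dark and one week light. Cut 1 cm segments from the same region of similarly thick epicotyls.

2. Start Agrobacterium from a fresh glycerol streak, harvest in log phase, and resuspend to one density, around OD600 0.3, with 100 µM acetosyringone. Inoculate for 10 to 15 minutes, cutting in small lots so the ends never dry.

3. Blot well and co-cultivate for three days in an incubator at 23 to 25°C, because warm spells reduce T-DNA transfer. A little auxin at this stage encourages the cambial divisions that give transgenic shoots.

4. Keep the first two to four weeks of selection dark, using the same duration every time, to favour transformed callus. Use fresh plates with your usual BAP, typically 1 to 3 mg/L, and 100 mg/L kanamycin if you select with nptII.

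To locate the remaining variation, include 20 uninoculated segments without selection in each batch and, if you have a reporter, score some inoculated ends at about a week. Poor control regeneration points to seedlings or medium, while good controls with weak expression point to infection. Log construct and operator as well.

For scheduling, plan on 3 to 4% and sow rootstocks weekly, so that two-week-old seedlings are always ready for micrografting. Positive shoots can usually wait a few weeks on low-BAP medium, letting you pool them into fixed grafting days. Longer citrange shoots can also be rooted on auxin medium when rootstocks run short.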